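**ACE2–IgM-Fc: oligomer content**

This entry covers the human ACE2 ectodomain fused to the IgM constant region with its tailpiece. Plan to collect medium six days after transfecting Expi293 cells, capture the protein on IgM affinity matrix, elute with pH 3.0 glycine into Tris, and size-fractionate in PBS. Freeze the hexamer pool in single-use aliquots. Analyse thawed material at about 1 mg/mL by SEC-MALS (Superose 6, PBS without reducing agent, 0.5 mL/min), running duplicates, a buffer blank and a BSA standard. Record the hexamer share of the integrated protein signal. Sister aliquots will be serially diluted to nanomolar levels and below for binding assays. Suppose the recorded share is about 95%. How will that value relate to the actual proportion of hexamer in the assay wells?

The tailpiece is the relevant detail, because its penultimate cysteine forms disulfide bonds between IgM subunits, joining them into a ring before secretion. At 1 mg/mL, a hexamer of roughly 1.5 MDa is somewhat below 1 μM, so the wells will be hundreds to many thousands of times more dilute than the injected sample. That gap could matter if the oligomer were held together by a reversible association with a dissociation constant in that range. Here the ring is covalently linked, and dilution does not break disulfide bonds. Neither the brief pH 3.0 elution nor PBS reduces them, and the minor species are unlikely to assemble further at lower concentration. The analysed material has also been through the same freeze and thaw as the assay aliquots.

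The recorded value therefore carries over. About 95% of the fusion protein by mass will be hexamer throughout the dilution series in ordinary non-reducing assay buffer. Record the preparation as approximately 95% hexamer, and use the hexamer mass to calculate molar concentrations for the binding assays.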